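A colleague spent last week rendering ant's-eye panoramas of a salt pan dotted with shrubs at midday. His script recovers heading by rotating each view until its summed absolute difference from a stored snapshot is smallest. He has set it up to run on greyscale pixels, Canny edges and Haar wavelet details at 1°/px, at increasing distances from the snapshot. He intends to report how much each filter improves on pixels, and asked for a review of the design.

Using raw greyscale as the reference is customary, but a bright sky handicaps it, probably because the shifting outlines of nearby shrubs dominate the sum. Both filters already turn uniform sky into zeros, so they get credit for removing it. He should add a condition with sky pixels zeroed in both views and other intensities unchanged, checking that this lowers sky-to-terrain contrast. At 1°/px, that can move pixels from about last to level with edges and ahead of wavelets. Only a gain over this condition counts as an improvement on pixels.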